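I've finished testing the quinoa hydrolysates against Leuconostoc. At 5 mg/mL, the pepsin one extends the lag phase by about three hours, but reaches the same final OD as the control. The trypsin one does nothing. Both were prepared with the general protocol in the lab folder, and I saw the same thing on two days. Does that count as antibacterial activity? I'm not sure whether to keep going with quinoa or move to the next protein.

Yes, provisionally, but it is weak activity, and I'd report it as a three-hour lag extension at 5 mg/mL. Give quinoa one more round while you start the next protein.

First rule out the preparation. Pepsin digests carry acid, or salt from neutralisation, that trypsin digests may not, so check the pH of the medium after adding sample and run a pepsin blank through the whole protocol. Include undigested quinoa treated the same way, since saponins and phenolics can carry over. If both days used one batch, make a fresh one.

Check the folder protocol too, because a general method may not favour antibacterial peptides. Long digestion can destroy them, and they can be discarded in the pellet after heating or neutralising. Try pepsin at pH 2 and 37 °C, at 1:100 by weight, sampling at 30 minutes, 2 hours and 4 hours. A heat stop can itself weaken some pepsin digests, though quinoa may be unaffected. If the protocol uses one, stop half of each sample with NaOH to pH 8 instead and compare at matched pH and salt. This won't stop trypsin, which is active at pH 8.

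Test at 2.5, 5, 10 and 20 mg/mL, with plate counts at zero and three hours. An initial kill followed by regrowth looks just like a longer lag by OD. Half-strength medium may also reveal activity that rich broth masks.

If the effect beats the controls and grows with dose, ideally preventing growth for 24 hours, fractionate on C18. If the blank matches it, or even the unheated digest gives only a short delay at 20 mg/mL, record that and move on.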